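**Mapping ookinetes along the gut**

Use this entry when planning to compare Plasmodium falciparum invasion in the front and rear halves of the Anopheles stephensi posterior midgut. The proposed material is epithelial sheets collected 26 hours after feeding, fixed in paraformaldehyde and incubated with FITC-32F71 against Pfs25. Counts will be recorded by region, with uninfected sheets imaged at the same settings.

1. Validate the stain first, because 32F71 misses ookinetes in paraformaldehyde-fixed sheets and heavy infections resemble uninfected controls. Evidence is limited and the cause unknown.
2. Run your exact protocol on uninfected guts and susceptible, infected mosquitoes at 24–32 hours, since only infected guts can test detection.
3. Count oocysts in their cagemates on day 10. Many oocysts after blank sheets mean detection failed, while none means repeating the feed.
4. Until ookinetes stain within the epithelium and controls stay blank, map them in complete 2 µm Giemsa-stained serial sections, which preserve position without needing antibody.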